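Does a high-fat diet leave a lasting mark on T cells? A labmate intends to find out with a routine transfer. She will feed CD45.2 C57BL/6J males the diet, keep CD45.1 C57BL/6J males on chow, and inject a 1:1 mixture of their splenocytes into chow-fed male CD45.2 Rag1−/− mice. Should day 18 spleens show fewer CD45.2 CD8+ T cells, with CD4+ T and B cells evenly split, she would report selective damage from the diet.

She should expect that pattern even if every donor eats chow. With these strains and hosts, wild-type CD45.1 CD8+ cells end up several times as numerous as CD45.2 ones in the day 18 spleen, while the other two lineages hold steady. The reason has yet to be pinned down.

She needs four or five additional recipients given chow-fed cells of both types, preferably using littermates of the high-fat donors. Competitor cells, hosts, sex, dose and harvest should match. For each animal, she should divide the recovered CD8+ CD45.2/CD45.1 ratio by the starting ratio and take log2. If the all-chow group departs from zero, she can first try subtracting its mean from the diet group's.

A student asks, "Can she count on that leaving just the diet effect?"

No. Subtraction assumes that diet and donor background multiply their effects, and they might interact differently. She should include the all-chow group now, follow any remaining deficit by feeding the diet to CD45.1 donors instead, and credit the diet if the corrected deficit moves with it.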